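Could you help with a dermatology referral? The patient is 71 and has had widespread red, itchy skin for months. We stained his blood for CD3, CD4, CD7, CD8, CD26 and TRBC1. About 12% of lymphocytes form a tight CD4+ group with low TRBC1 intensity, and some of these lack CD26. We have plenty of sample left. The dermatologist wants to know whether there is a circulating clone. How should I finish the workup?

Hold off on calling a clone. When TRBC1 is stained alone, weakly positive groups are a frequent artefact, including in patients with no T-cell malignancy. Tell the dermatologist that clonality is indeterminate pending another tube.

Put TRBC1 and TRBC2 together in that tube, keeping your current markers and adding TCRγδ. Remove γδ cells, then define the suspect cells by phenotype, for example CD4+ with loss of CD26 or CD7. Keep TRBC1 out of this gate, because selecting on it guarantees the uniformity you are trying to test.

Acquire 200 or more gated events, plot the isoforms against each other, and divide the TRBC2-positive count by the TRBC1-positive count. Restriction means a value under 0.18 or over 5.7, provided those limits hold on your own controls. His remaining T-cells should form two clean populations. If surface CD3 or TRBC stays weak, repeat with cytoplasmic staining, and describe absence of both isoforms as aberrant loss.

Should you find restriction, weigh its size and phenotype alongside the skin findings before calling it neoplastic.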